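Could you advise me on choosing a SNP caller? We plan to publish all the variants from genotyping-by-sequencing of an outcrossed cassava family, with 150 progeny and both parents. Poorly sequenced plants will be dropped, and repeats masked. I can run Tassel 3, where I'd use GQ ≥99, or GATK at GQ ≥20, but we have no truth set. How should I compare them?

Most people would worry first about reads piling up from repeats, but your masking addresses that. I'd look at how little it takes to enter your list: one odd observation among a great many. When ordinary cases dominate, their occasional errors can outnumber true finds. Wildlife surveyors who trust every dropping or distant call end up placing animals in vacant plots for this reason.

Your vacant plots are monomorphic sites, each with 150 chances of a false heterozygote. You could publish thousands of nonexistent rare SNPs.

A strict cutoff won't protect you. On the limited evidence available, Tassel 3 at your setting can make about thirty times as many as GATK, and checking shared segregating markers misses them. Instead, assign every site called in at least 80% of plants to a cross type. Use AA×AA for heterozygosity under 0.2 and AA×aa over 0.8. Call the rest AA×Aa, or Aa×Aa when minor allele frequency exceeds 0.37. Count incompatible calls within each type, including all minor-allele calls in AA×AA, and compare callers at equal yields of mappable calls.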